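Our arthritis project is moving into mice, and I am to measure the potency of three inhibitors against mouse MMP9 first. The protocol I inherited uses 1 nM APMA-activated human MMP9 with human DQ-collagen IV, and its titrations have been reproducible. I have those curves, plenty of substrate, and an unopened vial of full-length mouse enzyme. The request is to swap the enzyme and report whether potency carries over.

A straight swap will probably leave me nothing to inhibit. At 1 nM, active mouse MMP9 reportedly gives only blank-level signal on human collagen IV. Percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)], so I would be dividing by noise.

I will therefore move both species to 25 µg/ml DQ-gelatin. After overnight APMA activation at 37°C, I will start with 0.25 nM human and 1 nM mouse enzyme and read for 30 minutes. A dilution series will show where initial rates scale with enzyme concentration. Once the uninhibited wells clearly exceed the no-enzyme blank, I can titrate all three compounds. The human curves need repeating on gelatin, since using the old ones would confound species with substrate.

Support for the mouse result is slim, so I will also run both enzymes without inhibitor on our collagen for three hours. A rising human trace and a flat mouse trace, with mouse activity confirmed on gelatin, would show that only this pairing fails.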